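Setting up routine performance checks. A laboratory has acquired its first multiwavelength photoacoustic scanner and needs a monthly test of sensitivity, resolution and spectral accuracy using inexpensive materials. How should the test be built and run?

Build one fixed water bath jig with a target for each measurement, and compare every month against a baseline from five separate setups.

For resolution, stretch black monofilament or fine wire across the imaging plane at three depths. It should be well below the expected resolution, around 20 µm for many systems, or a single carbon fiber for high frequency probes. Record axial and lateral full width at half maximum.

For sensitivity, mount thin-walled polyethylene tubing of about 0.5 to 1 mm bore at the focus. Fill it with water, then India ink at absorbances of roughly 0.25, 0.5, 1 and 2 per cm at 800 nm. Record the signal slope and background noise.

For spectral accuracy, sweep sealed tubes of copper sulfate and nickel sulfate, about 0.25 and 1 M respectively, in 10 nm steps. Compare energy-corrected shapes with spectrophotometer readings, allowing for water absorption above 900 nm. Both resist bleaching, though nickel is toxic. Fresh ICG gives a sharper peak but is a poor wavelength standard. In water it sticks to PTFE tubing and appears to aggregate there, which can shift its peak to longer wavelengths. If the sulfates match and ICG does not, leave the wavelength calibration alone and inspect the cross-sections. An ICG ring beside filled sulfate discs indicates dye on the wall.

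Warm up the laser, use degassed water at a consistent temperature, load a saved preset and log pulse energy. Investigate changes beyond three baseline standard deviations, first cleaning the fiber output and checking for bubbles. If you also need realistic depth performance, repeat the ink series in 1% Intralipid.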